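Dear student,

Relating spinal fluid proteins to brain scans is meant to reveal which molecules accompany tissue damage. Yet people with enlarged fluid cavities may have both diluted proteins and scans contaminated by fluid. Their anatomy possibly creates the association, so researchers check how much remains after allowing for cavity size.

Plant breeders face something similar when they score Arabidopsis for resistance to a wilt fungus. Slowly developing families tend to be more stunted but less colonised, so choosing healthy-looking plants can favour susceptibility. Development time is probably the link. In each case, a background trait contributes to a score that is read as something else.

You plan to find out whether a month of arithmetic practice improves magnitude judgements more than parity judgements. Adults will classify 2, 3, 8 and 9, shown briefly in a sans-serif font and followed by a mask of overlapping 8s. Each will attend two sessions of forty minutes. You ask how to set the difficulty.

Your response categories may also differ in a background trait, which could earn points by itself. Where those researchers have cavity size and development time, you have visibility. I suspect that the mask will hide 8 and 9 best. Anyone who learns to say "large" after seeing nothing would gain on magnitude, but not on parity, which separates those digits. You might report that discovery as improved number sense.

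Using the same digits and mask doesn't make your two judgements comparable. Those researchers must work with the trait as they find it, but you can change yours. Before training, run a present/absent pilot with blanks on half the trials and delays ranging from chance to ceiling. Calculate d′ for every observer and digit. Alter individual contrasts, or change the mask, until detection is similar at the middle delays, and retest. Then choose common delays that keep both judgements off floor and ceiling. Matching should remove the clue but is unproven, so include a detection block in both sessions.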